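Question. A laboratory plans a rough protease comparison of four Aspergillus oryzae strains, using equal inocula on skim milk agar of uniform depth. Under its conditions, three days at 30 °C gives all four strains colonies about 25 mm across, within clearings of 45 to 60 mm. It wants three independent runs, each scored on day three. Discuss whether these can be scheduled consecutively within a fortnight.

Model answer. The timetable depends on whether a zone can be read while its source is still expanding. A source that keeps pace with its zone obscures it. A. oryzae can do this, understating its secretion, in which case seven further days at 4 °C allow clearing to emerge from the arrested colony.

That problem requires the mycelium to be at or near the digestion front. Here even the smallest halo extends (45 − 25)/2 = 10 mm beyond it, and the colonies are alike in size. Immediate scoring is therefore appropriate. Start runs on days 1, 5 and 9, and record both diameters and the halo width on days 4, 8 and 12.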